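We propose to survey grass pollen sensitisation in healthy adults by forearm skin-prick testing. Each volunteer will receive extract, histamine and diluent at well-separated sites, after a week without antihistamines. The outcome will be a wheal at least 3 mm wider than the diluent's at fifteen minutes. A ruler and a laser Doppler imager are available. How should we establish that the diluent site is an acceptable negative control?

Calling a control quiet from its outward appearance made me pause, because a sign that depends on several steps can miss a response involving only some. Skin can dilate without swelling or itching. An intradermal 100 µl of saline can give some 3 cm² of Doppler flare, and 1 mg of furosemide about double. That finding varies among laboratories, and anyone measuring flare after a pretreatment should check it.

The error, though, requires the wheal to be standing in for blood flow. In your survey the wheal is itself the outcome, as is standard for prick tests, and increased flow without swelling doesn't count towards it.

Use the ruler. Measure all three sites at fifteen minutes, confirm that histamine raises a wheal and the diluent essentially none, and apply your 3 mm criterion.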